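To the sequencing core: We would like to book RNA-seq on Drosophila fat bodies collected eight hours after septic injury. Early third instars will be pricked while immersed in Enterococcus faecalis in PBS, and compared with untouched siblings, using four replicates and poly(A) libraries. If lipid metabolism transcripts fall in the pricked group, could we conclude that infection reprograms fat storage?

Thank you for asking before collecting. Your delivery method ruptures a pressurized compartment, which can displace and tear what lies inside, whatever is being delivered. These larvae regularly force out fat body and gut in aqueous drops. You would be comparing infected, wounded and possibly torn samples with pristine ones, so the fall couldn't be assigned to infection. Even a clean sterile wound can shift those transcripts.

Please puncture under mineral oil, which bench experience shows keeps the organs in, by an unknown mechanism. Coat rinsed larvae with a brief dip in bacteria at an OD600 of 10, then prick them in 50 µL of oil. Add a sterile-wound group in clean oil as your comparison for infection. Hold every group, including the unwounded, in oil on ice for ten minutes before feeding, and send us wounded samples only from larvae with a melanized clot and no extruded tissue.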